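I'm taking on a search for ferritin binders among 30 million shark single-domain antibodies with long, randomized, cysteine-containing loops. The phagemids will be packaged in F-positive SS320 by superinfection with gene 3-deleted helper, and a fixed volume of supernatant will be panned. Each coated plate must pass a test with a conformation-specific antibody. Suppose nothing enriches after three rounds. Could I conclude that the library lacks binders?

Denatured target is the obvious objection, but the antibody test on every plate answers it.

Further upstream, I'm asking millions of different clones to make infectious particles in a shared flask, where all have the receptor for them. That could allow a few noxious sequences to move from cell to cell and stifle production overall.

Here those would be loops that the host tolerates badly, entering through SS320's pili. Superinfected helical-scaffold libraries can fall orders of magnitude short of the parent's titer, perhaps by this route. I don't know that shark domains do likewise. If they do, my fixed volume might contain hardly any copies of a binder, and I'd discard a useful library.

So a blank result wouldn't be enough. I'll first compare small superinfections of parent, library and an equal mix, where far less than half the parent's yield would indicate suppression. If the library yields badly, I'll electroporate its purified DNA into F-negative DH5alpha already harbouring the helper, aiming for 90 million transformants, and produce at 32°C. F-positive cells will handle only cloning, recovery and titering, and I'll confirm hundreds of copies per clone before panning.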